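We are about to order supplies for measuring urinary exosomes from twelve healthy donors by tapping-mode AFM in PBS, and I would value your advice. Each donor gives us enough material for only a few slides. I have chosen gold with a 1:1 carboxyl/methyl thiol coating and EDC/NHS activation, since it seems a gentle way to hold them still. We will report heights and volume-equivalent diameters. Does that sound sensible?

Order mica instead, and treat it with 0.01% poly-L-lysine followed by 0.2% glutaraldehyde, allowing 30 minutes and a PBS rinse for each. Although it sounds harsher, it is likely to hold more exosomes with less flattening. On your proposed coating, diameters could come out about half as large. Equivalent-volume arithmetic only compensates for a change of shape, so it fails if vesicles break open or large ones never attach. This advice has a narrow evidence base, so confirm one pooled sample against electron microscopy before committing the donor material.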